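A worm microscopist would naturally assume that if detergent washes lamin out of meiotic nuclei as usual, this nuclear lining has loosened normally. Yet mutants missing a few phosphorylation sites can pass that test while failing to move lamin inward, possibly because extraction needs less phosphorylation. An undemanding test can give full marks to a damaged system.

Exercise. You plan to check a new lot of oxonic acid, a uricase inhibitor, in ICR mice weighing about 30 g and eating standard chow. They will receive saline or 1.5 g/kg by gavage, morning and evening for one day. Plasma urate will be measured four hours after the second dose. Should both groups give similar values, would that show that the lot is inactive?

Solution. The lot is being judged by an outcome that partial function may be enough to preserve. Uninhibited uricase is like the remaining phosphorylation, and normal urate like normal extraction. This regimen appears to spare some enzyme, probably enough to prevent accumulation, so you might throw away good inhibitor.

The answer is no. In these mice, one to three days of such dosing can leave four-hour urate near saline levels, and injection results are no guide to the expected rise. Not every laboratory finds oral dosing ineffective: Kunming mice can develop raised urate and kidney injury after 250 mg/kg daily for seven days.

Establish that your test can respond before judging the lot. Using trusted inhibitor, pilot saline, inhibitor alone, the precursor inosine alone at 1.5 g/kg per dose, and the combination. Sample at about one, two, four and eight hours, anticipating only around 120 µM with both compounds. Then compare lots under conditions in which the trusted one clearly adds to urate.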